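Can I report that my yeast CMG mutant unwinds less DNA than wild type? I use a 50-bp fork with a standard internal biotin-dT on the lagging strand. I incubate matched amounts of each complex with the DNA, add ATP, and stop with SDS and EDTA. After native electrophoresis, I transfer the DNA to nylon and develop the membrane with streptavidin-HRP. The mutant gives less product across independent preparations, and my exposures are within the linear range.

Yes, the ordinary comparison works here.

Biotin-dT on a short fork causes trouble when a bulky protein is bound to it before CMG arrives. That can depress unwinding, apparently by obstructing loading, and it is why people studying obstacles attach them after the helicase. They also have to consider streptavidin leaving the duplex during the reaction. Your streptavidin first meets the DNA on the membrane, after the reaction has been stopped and the products separated. It cannot have affected either enzyme, so you have no reason to change your mixing order or detection reagent.

For each lane, subtract background and divide the released-strand signal by the sum of the released-strand and intact-fork signals. Call that fraction F, and calculate F0 the same way for a lane without enzyme. The corrected fraction unwound is (F − F0)/(1 − F0). Plot it for each independent preparation and report the difference with its uncertainty.

Describe the result as reduced unwinding activity. As with any endpoint yield, it leaves open which step the mutation affects.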